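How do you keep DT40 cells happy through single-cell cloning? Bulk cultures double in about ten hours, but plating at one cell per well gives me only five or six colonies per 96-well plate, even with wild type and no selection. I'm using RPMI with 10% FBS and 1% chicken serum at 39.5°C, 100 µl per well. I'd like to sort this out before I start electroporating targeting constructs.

My best bet is the medium, which can support bulk growth while being marginal for a lone cell. You don't list beta-mercaptoethanol, so add it fresh at 50 µM, since sparse lymphoid cells depend on it for cystine uptake and protection from oxidation. At one cell per well, even perfect survival gives only about 61 positive wells, so your efficiency is around 10% or less. Healthy wild type should give roughly 30 or more.

If you already add it, or it isn't enough, consider these in order:

- Small volumes evaporate quickly at 39.5°C. Use 200 µl, fill the outer wells with PBS, and keep the water tray full. Colonies confined to the center point to this problem.
- Serum lots differ in how well they support cloning. Try chicken serum at 2 to 5% and another lot of each serum.
- You may be plating fewer live cells than you think. Start with a culture below a million cells per ml and over 95% viable, dilute serially in warm complete medium, and mix the reservoir often. Work quickly, because RPMI turns alkaline on the bench.

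To separate these in one round, use the same cell suspension to set up four plates at 200 µl: your current medium, added mercaptoethanol, mercaptoethanol plus extra chicken serum, and mercaptoethanol plus 20 to 30% filtered conditioned medium from a log-phase culture. Add one plate under your present conditions, and score at days 7 to 10. If all remain poor, test for mycoplasma and thaw an early vial. Meanwhile, plating at 3, 10 and 30 cells per well will get you colonies. Pick from plates with fewer than about a quarter of wells positive, and subclone important lines.

For targeting, let the cells recover in bulk for 16 to 24 hours after electroporation, then plate under selection in whichever medium won. Reserve enough of those serum lots for the whole project.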